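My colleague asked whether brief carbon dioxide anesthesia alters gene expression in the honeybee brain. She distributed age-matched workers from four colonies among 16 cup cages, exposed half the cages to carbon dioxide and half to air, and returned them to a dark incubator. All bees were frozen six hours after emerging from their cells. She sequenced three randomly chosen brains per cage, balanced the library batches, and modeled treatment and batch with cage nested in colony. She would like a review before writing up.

Her analysis is appropriate. The thing to consider with caged workers is whether bees of equal age have matured into different behavioral states. By about day 8, cages can contain both nurse-like and forager-like individuals, whose brains differ enough that an uneven mixture can hide or imitate a treatment response. In that setting, bees should be classified by cuticular hydrocarbons, supported by glands and weights, before brains are chosen.

These bees were six hours old. They had not had time to become either nurses or foragers, so there is no such mixture to balance. Comparing their hydrocarbons with those of hive nurses and foragers would give no useful labels, and small hypopharyngeal glands at this age would simply reflect youth.

She should keep her random sample and the model expression ~ treatment + batch, with cage nested in colony as random effects. After the normal library quality checks and false discovery rate correction, she can report the fold changes as the short-term response of newly emerged workers to anesthesia.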